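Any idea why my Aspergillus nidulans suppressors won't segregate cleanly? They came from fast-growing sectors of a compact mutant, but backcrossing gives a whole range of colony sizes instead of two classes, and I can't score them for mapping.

Most likely the sectors are still genetically mixed, or the cross is segregating other growth differences. I'd first purify each suppressor through two rounds of single conidia, then cross it to a closely related strain that also carries the compact mutation. A single suppressor should then segregate 1:1.

- Mixed nuclei are likely if conidia from the sector give distinct, stable colony types. Recross a purified fast one.
- Background modifiers are likely if the unsuppressed mutant gives a similar spread with your current partner. Use a more nearly isogenic partner. A wild-type partner also produces up to four genotypes, whose sizes may overlap.
- Aneuploidy or a duplication is likely if purified colonies keep sectoring. Choose stable isolates, or check sequencing coverage.
- Multiple suppressors are likely if the spread persists in a clean cross. Backcross the largest progeny again.

Colony size on ascospore plates is unreliable because crowding and germination time vary. Point-inoculate about 100 progeny onto fully supplemented medium alongside both parents, and measure diameters after two to three days at 37°C, or your restrictive temperature. Use a single cleistothecium confirmed as hybrid by segregating colour markers.

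If classes still overlap, or compact strains won't cross together, sequence pools of the 20 to 30 largest and smallest progeny carrying the original mutation, and map by allele frequency.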